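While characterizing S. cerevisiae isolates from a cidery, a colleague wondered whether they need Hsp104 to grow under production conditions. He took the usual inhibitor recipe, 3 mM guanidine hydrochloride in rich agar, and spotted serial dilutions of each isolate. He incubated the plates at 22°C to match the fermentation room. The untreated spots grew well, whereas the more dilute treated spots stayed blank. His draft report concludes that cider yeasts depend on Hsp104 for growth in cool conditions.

These plates cannot support that conclusion. The recipe owes its harmless reputation to work at 30°C. Near 22°C, it can inhibit ordinary laboratory yeast, for which Hsp104 is dispensable, and dilute spots are especially vulnerable. That knowledge rests on qualitative observations of a few laboratory strains, so he should check how his own isolates behave.

He should spot them beside a laboratory wild type on 0, 0.5, 1, 2 and 3 mM, splitting one batch of plates between 22°C and 30°C. After comparing colony sizes at equal times, he should keep the plates to catch slow growers. For each strain, he should divide treated growth by untreated growth and compare this with the reference strain at the same temperature, at a dose where the reference still forms colonies. Any reduced dose must also cure a prion reporter before he treats it as an effective inhibitor.

The deciding test is to delete every copy of HSP104 in an isolate and grow it at 22°C without guanidine. Unless that reproduces the defect, he should report only guanidine sensitivity at that temperature.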